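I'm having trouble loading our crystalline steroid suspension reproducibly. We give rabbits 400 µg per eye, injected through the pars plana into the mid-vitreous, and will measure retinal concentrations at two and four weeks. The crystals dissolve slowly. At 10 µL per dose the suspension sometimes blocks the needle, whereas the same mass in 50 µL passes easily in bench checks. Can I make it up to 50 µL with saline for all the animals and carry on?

The usual fix is to dilute until the suspension injects reliably, and its flaw appears when the depot lies under the conjunctiva. There, spreading slowly dissolving particles through a large bleb can cut retinal delivery severalfold, possibly through greater loss to conjunctival blood vessels and lymphatics, although the evidence is limited.

Your dose goes into the vitreous. It forms no depot among those vessels and need not cross the sclera, so that concern does not apply. Go ahead with 50 µL, a customary intravitreal volume for rabbits.

Dilute with sterile saline to 8 mg/mL of drug, and confirm that the crystals redisperse evenly. Resuspend just before loading each syringe. Assay several doses expelled through the actual needle to verify that they contain 400 µg. Inject slowly at a consistent position, record any reflux, and check intraocular pressure as usual. At collection, remove adherent vitreous carefully so that stray crystals do not inflate the retinal measurement. Use the same preparation and volume for both time points.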